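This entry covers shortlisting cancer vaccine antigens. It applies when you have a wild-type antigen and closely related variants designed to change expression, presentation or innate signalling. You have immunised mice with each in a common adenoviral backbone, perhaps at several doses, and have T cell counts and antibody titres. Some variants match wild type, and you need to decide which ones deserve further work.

Strong adenoviral delivery can conceal a variant's advantage throughout a titration. A possible reason is that dilution leaves fewer transduced cells without reducing what each makes. The evidence is narrow, and route and boosting may also contribute to differences between platforms, so check your own antigen as follows.

1. Retest tied variants in a less potent format before discarding any. This step matters most, because further dilution may simply repeat the tie. Begin with 1.5 µg of mRNA in lipid nanoparticles as an intramuscular prime and boost. For antibodies alone, try 5 µg of protein in squalene emulsion adjuvant.
2. Pilot the dose with wild type. Aim above background and clearly below the adenoviral response, so that an improvement has room to show.
3. Plan on about ten mice per group, then refine with n ≈ 16(s/log10 F)². Here s is the standard deviation of log10 responses and F is the fold gain worth detecting. For s = 0.3 and F = 2, use about 16. Add mice for multiple comparisons, since an underpowered tie settles nothing.
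4. Assay against wild-type antigen, because that is what the tumour carries. Calculate variant-to-wild-type ratios and confidence intervals by platform, as pooling could blur a gain.
5. For mutations directed at antigen-presenting cells, transduce human monocyte-derived dendritic cells with each vector, paired within about six donors. Record surface antigen and viability at 48 hours, plus autologous T cell expansion if feasible. Mouse cells can miss a human effect.
6. Keep reproducible winners that are no worse in the intended vector. Discard a variant when the sensitive tests also exclude a worthwhile gain.
7. Confirm folding with conformation-specific antibodies, since mutations can distort the protein. Test tumour protection and benefit in the final vector directly, since a win elsewhere proves neither.

Skip the second platform if only adenoviral performance in mice matters. Mutations aimed at HLA binding or tolerance still require suitable transgenic models.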